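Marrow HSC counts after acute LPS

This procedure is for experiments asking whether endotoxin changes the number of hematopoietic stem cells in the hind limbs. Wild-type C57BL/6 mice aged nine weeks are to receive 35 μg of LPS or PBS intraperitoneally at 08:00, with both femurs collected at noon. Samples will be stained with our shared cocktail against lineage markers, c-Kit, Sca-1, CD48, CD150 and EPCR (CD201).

Count HSCs as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, and treat EPCR as a separate readout.

1. Apply this gate to PBS and LPS samples alike. Its numbers are stable at noon, whereas EPCR within it has fallen substantially, so an EPCR requirement makes treated marrow look depleted.

2. Keep Sca-1 in the definition. Its induction by inflammation makes EPCR a tempting replacement, but that could produce a similar apparent drop.

3. Multiply the gate's share of live cells by the live yield from both femurs, because frequencies alone also move with other populations.

4. Log EPCR⁺ percentage, EPCR⁺ count and median intensity within the gate. We do this to keep the marker change visible, without a direct test of which gate is truer.

5. Arrange transplantation before making statements about functional HSC numbers, because staining measures only phenotype.

6. Enter the step 3 value as the HSC count, and describe the step 4 values as EPCR expression, so that nobody reads them as stem cell loss.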